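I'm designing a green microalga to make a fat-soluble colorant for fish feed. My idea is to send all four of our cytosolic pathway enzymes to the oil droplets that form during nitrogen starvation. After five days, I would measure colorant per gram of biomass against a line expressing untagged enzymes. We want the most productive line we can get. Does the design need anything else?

Yes, add a line anchoring only the enzyme with the most hydrophobic substrate, usually the last, and build it first. In yeast making prodeoxyviolacein, multiple anchors can beat untagged enzymes yet give under half the best single fusion's yield. Results vary from lab to lab, so treat that as grounds for checking your alga. Try the other enzymes individually too, then grow the untagged, best single-anchor and four-anchor lines in triplicate with matching promoters and gene copies. Keep the single anchor unless four produce more.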